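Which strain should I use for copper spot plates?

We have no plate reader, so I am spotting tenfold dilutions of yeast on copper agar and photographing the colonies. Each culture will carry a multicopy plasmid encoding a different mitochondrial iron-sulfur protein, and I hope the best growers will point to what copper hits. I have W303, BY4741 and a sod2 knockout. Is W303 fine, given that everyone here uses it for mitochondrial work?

Use BY4741, spotting each construct beside empty vector on plain and partly inhibitory plates. Its faulty Hap1 regulator is a modest respiratory handicap that lets surplus ferredoxin visibly counter copper. In W303, or after HAP1 repair, a real target can look just like the control. Skip the knockout, where surplus ferredoxin worsens copper sensitivity.

If you stay with W303, spot partially functional mutants on low copper and look for poorer growth instead. Support for this strain effect is limited to ferredoxin and copper, so try that pairing in both hosts on your agar first.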